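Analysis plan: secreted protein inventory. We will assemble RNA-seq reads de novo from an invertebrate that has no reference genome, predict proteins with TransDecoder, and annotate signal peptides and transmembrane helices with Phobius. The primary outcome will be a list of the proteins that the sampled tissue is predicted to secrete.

In some predicted proteins, Phobius calls an N-terminal helix where a signal peptide is expected, probably because the assigned start lies too far upstream. A single pass would exclude them. We will therefore trim every protein with an early helix and no signal peptide to the methionine nearest that helix, log the change and rerun Phobius. To check the procedure in our species, we will align a sample of proteins whose calls change with curated homologs. If those homologs are secreted and begin near the new starts, proteins gaining a signal peptide will join the first-pass positives as putatively secreted.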